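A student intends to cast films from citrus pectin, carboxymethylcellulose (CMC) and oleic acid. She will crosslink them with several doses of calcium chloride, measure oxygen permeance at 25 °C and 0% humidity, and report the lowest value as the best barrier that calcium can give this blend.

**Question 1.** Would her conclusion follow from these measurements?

**Answer.** It would mistake the best chloride film for the best calcium film. The anion matters too: for the same amount of calcium, propionate and acetate give lower dry oxygen permeance. In this blend the improvement is about sixfold at most, and can be far less. No series of chloride doses can reveal it.

**Question 2. What should she make, and why?**

**Answer.** She should use propionate, or failing that acetate, in place of chloride, mole for mole.

1. Mix 3.0 g pectin, 0.90 g CMC and 0.30 g oleic acid in 75 mL water.
2. Dissolve 1.9 mmol of salt in 25 mL water. This is 354 mg anhydrous calcium propionate or 335 mg calcium acetate monohydrate. Higher doses risk cracking.
3. Add it at 75 °C while stirring vigorously, continue for 30 minutes, and cool. The mix will be up to about twice as viscous as a chloride mix.
4. Cast at a 1.2 mm blade gap and dry for 18 hours at 40 °C.

Chloride leaves the mix near pH 3.5, pectin's pKa, while the other two salts put it about a unit higher. One untested explanation is that more carboxyl groups ionize and become available for crosslinking. Another is that the retained anion alters chain packing. Changing the salt covers both, which adjusting the pH alone would not.

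**Question 3. How does she choose the final recipe?**

**Answer.** Because findings vary among laboratories, she needs her own control, made with 211 mg anhydrous calcium chloride. She casts four or more independent films with each salt and compares permeance times thickness under her dry test conditions. This tells her whether the change helps, without identifying the reason.

If no advantage appears, she rules out pinholes, cracks, leaks and the instrument's limit before going back to chloride. If the new salt is lower by more than the scatter among replicates, she adopts it.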